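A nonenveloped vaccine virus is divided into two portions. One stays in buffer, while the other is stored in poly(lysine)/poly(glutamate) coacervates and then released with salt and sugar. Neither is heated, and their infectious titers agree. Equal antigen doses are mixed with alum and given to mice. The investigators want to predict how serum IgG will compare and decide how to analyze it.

These titers arise from everything injected, and releasing virus from a coacervate leaves the polypeptides in the sample.

**1. Which group should have more IgG?**

The free-virus group should. Predicting a tie confuses infectivity with immunogenicity. Infection needs usable receptor-binding sites, whereas the antibody response depends on exposed epitopes and effective adjuvant. Even noninfectious virus can raise antibodies. Evidence for this direction is limited and gives no general fold reduction.

**2. Shouldn't polylysine act as a second adjuvant?**

Here it is better treated as likely interference. Residual polypeptides may mask epitopes or compete for alum, although neither explanation is proven. Test masking by comparing antibody binding in solution at equal capsid concentration. Test competition by pelleting the alum and calculating adsorption as 1 − (supernatant antigen / total antigen), with an alum-free blank to reveal sedimenting droplets.

**3. What would show that immunogenicity was preserved?**

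Titrate the sera against native antigen and calculate the coacervate-to-free ratio of geometric mean titers. Its lower confidence limit must exceed a prespecified margin. A nonsignificant difference is insufficient.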